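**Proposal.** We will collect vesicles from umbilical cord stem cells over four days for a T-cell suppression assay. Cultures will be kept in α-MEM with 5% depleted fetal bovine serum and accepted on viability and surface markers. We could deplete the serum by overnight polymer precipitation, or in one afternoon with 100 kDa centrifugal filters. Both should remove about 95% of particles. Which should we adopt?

**Review.** The two methods are judged only by what they get rid of, although what remains has to feed a culture. Separations that clear a contaminant equally well can differ greatly in how much else they take, because none recognises the contaminant alone.

In this case the bystanders are serum proteins, growth factors among them. Cells fed ultrafiltered serum can survive and keep their markers while dividing slowly and modulating immune responses less well. Your acceptance criteria would pass them, and you might blame the donors for a poor preparation.

I recommend precipitation. Filtration at 100 kDa leaves little more than a tenth of the protein, and can impair cord cells within two days even at 10% serum. Polyethylene glycol (PEG) leaves about half, roughly four times as much. It supports growth at 5%, though the evidence is confined to one stem cell type.

Mix one volume of sterile 50% w/v PEG 6000 with four of serum and hold overnight at 4°C. Centrifuge at 1,500 × g for 30 minutes, then sterile-filter the supernatant and use it at 5%. Because residual PEG has untested effects on vesicles, give the T-cell assay both a PEG-only control and identically processed cell-free medium. Finally, add four-day proliferation to your acceptance criteria, using 4% untreated serum as the reference to allow for dilution.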